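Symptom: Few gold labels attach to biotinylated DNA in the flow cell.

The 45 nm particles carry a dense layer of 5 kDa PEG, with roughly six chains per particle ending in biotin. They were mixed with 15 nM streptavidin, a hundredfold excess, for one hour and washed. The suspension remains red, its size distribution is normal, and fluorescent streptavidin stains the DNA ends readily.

Suspect empty particles. Neighbouring PEG of equal length can bury sparse biotin, slowing association to roughly 10²–10³ M⁻¹s⁻¹. An hour with nanomolar protein then fills few sites, whatever the excess, and sizing will not reveal this.

Rebuild the coating with 3 kDa background PEG around the 5 kDa tether. If the lengths must match, start with micromolar streptavidin.

Evidence across coatings is limited, so verify the repair by function. At equal particle concentrations, compare initial capture on a biotin surface against a saturated batch with protruding biotins, subtracting a blocked control and staying well below the transport limit.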